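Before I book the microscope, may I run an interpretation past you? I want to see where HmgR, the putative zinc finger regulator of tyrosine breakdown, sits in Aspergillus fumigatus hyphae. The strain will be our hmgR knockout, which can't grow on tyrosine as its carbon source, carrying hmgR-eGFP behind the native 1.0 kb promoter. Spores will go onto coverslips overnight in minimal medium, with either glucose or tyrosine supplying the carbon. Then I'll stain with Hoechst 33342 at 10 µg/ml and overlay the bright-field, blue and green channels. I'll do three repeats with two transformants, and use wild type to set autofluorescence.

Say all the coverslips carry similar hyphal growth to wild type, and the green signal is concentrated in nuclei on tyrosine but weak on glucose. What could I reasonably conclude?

My first question with any fusion is whether the tag has damaged the protein, because eGFP could interfere with folding or DNA binding and leave you imaging something inactive. But your strain tests that for you. The knockout can't grow on tyrosine, and the fusion is its only source of HmgR. If the tag had disabled it, the tyrosine coverslips would carry little more than spores or short germlings. Growth like wild type means the fusion is doing the job, under the very condition in which you see it in nuclei.

The native promoter should keep expression reasonably close to normal, and agreement between two transformants argues against an integration-site oddity. Hoechst identifies the nuclei, while wild type tells you how much green is background.

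Then there's the glucose image. A weak signal throughout the hyphae, at the same exposure, would most simply suggest less fusion protein. A modest amount spread through the cytoplasm can also look faint, so I'd describe this as stronger nuclear accumulation on tyrosine and leave open whether synthesis, stability or import accounts for it.

You could reasonably conclude that HmgR-eGFP is functional and accumulates in hyphal nuclei during growth on tyrosine, with much less nuclear signal on glucose. That supports HmgR acting as a nuclear regulator of tyrosine breakdown that responds to the carbon source, so go ahead and book the microscope.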